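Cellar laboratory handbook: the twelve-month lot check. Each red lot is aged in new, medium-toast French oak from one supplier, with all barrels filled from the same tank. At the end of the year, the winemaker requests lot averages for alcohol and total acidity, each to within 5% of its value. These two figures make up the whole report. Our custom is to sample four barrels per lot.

1. Read the list of requested measures, because the most variable one sets the barrel count. Dozens of barrels can be needed when it includes total anthocyanins by sulfite bleaching. In aged wine, that result is a small difference between larger color readings, and its coefficient of variation (CV) can reach 30–50%.
2. Keep the customary four barrels for this check. It covers only alcohol and total acidity, which do not depend on that subtraction and typically have between-barrel CVs below 2%.
3. Choose the barrels at random and analyze them separately, since pooling would hide their spread.
4. Average any repeat readings within each barrel, because the barrel is the independent unit.
5. Calculate the 95% interval as ±t × CV/√n to show the precision reached. With four barrels, t is 3.18, so even a 2% CV gives about ±3.2% of the mean, comfortably within the request.
6. Report both means with their observed CVs and intervals, so that the winemaker can see whether this lot met the target.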